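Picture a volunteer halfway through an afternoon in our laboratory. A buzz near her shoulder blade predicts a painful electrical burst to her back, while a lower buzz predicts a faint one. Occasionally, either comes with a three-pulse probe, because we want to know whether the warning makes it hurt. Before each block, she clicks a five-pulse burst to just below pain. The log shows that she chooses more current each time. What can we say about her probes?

Writing "she habituated, so the probes stayed mild" could get her experience backward. Self-selected currents can hurt much more when imposed, making most probes painful despite the lower target and fewer pulses. Each recalibration can carry that bias forward.

Plot her ratings beside her currents, and suspect overcorrection if both rise. Before recruiting further, pilot unpredictable probes within conditioning, aiming for half painful overall. If necessary, try two pulses or a lower target, checking these unvalidated changes in another pilot. Assess learning by comparing the two buzzes within each person.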